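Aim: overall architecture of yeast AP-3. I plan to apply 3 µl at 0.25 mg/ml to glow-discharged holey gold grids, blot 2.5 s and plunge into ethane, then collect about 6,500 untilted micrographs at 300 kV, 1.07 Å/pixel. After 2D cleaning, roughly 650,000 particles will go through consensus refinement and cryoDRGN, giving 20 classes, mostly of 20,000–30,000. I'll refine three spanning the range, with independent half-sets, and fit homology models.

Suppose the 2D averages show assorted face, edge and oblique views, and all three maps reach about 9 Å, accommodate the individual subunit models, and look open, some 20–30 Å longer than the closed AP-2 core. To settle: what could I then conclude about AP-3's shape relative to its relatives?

My first question is whether the extra length could come from the reconstruction. With untilted images and only 20,000–30,000 particles per class, missing views could smear density along one axis. But the averages show face, edge and oblique views, and that many particles is ample for 9 Å. To add 20–30 Å, the smearing would have to be two or three times the nominal resolution. It would also distort the individual subunits, so their models would fit poorly. They fit in all three maps, which makes stretching an unlikely explanation. I can confirm that from each class's angular distribution and directional FSC without collecting more data.

Next I wonder whether I have selected or induced the open shape. The three classes span the cryoDRGN range, so a substantial closed population among the retained particles should have appeared at one end. A rare closed state could have been missed or discarded during cleaning, but that would not change the predominant architecture. Contact with the air–water interface can disturb complexes, although varied orientations and well-formed subunits give me no particular reason to suspect it here.

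I also need to keep the comparison in proportion. Closed AP-2 is one functional state, and both AP-1 and AP-2 open when they engage their membrane partners and cargo. The informative difference is therefore that AP-3 is already open without those activators. At 9 Å, I can judge that kind of subunit rearrangement, though I cannot identify the side-chain contacts responsible.

I would conclude that yeast AP-3, under these conditions, has the familiar adaptor subunit architecture but predominantly adopts a range of open conformations, really some 20–30 Å longer than the closed AP-2 core. It resembles the activated forms of its relatives more than their compact resting forms, and I would overlay it on open AP-1 and AP-2 to describe how closely.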